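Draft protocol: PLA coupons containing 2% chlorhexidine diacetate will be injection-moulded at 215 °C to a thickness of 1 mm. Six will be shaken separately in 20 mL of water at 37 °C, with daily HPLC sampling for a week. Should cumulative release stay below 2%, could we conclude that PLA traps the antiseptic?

Comments: The additive is melt-processed before it meets a solvent suited to its original form. If a treatment lowers solubility, failure to dissolve becomes indistinguishable from failure to escape. We could therefore blame PLA for a ceiling imposed by water.

Another antiseptic salt, octenidine dihydrochloride, can become poorly water-soluble yet remain active after about 220 °C, possibly through HCl loss, making surfactant the better starting medium. Chlorhexidine salts may instead decompose and lose activity at this temperature, so check before concluding anything.

1. Put some drug through the moulding heat cycle, and confirm that its HPLC peak matches the original.
2. Compare heated and unheated solubility at 37 °C, in water and in 2 wt% Tween 20.
3. Use a medium and volume able to dissolve three times the load of heated drug, keeping water for comparison.
4. Extract the spent coupons, and infer trapping only if release stays low in the adequate medium and the drug is recovered.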